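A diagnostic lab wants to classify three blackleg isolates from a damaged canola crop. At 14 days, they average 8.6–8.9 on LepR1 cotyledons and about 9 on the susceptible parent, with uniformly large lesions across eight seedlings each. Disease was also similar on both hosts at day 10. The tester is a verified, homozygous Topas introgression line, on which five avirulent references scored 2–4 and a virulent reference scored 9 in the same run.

Report all three isolates as virulent on LepR1, with no further host test. This follows from the ways a high score can come about.

First, lesion size depends on the isolate's ability to infect, on whether the gene recognizes it, and on how strongly the host background expresses the response. Full disease on the parent establishes the ability to infect.

Second, a large lesion on the gene-carrying line therefore means either that recognition failed or that the response was too weak. The latter is a concern on weak or unvalidated lines, including some derived from Westar. It affects isolates unevenly, so it can escape a lone control, and it calls for retesting in a stronger background.

Third, this tester already has a strong background, and it restricted five different avirulent references in the same run. Weak expression is not a reasonable explanation here.

Failed recognition remains, so the ordinary reading of near-parental disease is correct. The conclusion concerns cotyledon virulence and does not by itself measure the gene's performance in the field.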